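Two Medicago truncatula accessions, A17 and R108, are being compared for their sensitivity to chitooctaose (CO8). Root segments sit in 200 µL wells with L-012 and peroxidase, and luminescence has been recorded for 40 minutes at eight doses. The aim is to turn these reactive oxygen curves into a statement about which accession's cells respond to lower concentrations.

Each well holds living, chitinase-secreting tissue in a small, unreplenished volume. The light therefore depends on both perception and CO8 survival.

For first-order loss, dC/dt = −kC, so C(t) = C₀exp(−kt), with k = ln(2)/half-life. Averaging over time T gives a remaining fraction of (1 − exp(−kT))/(kT). Medicago roots can halve CO8 in about 10 minutes, making the 40-minute mean roughly one third. An accession that digests faster could thus seem less sensitive.

Multiplying the EC50 by that fraction fails, because the burst comes early and larger fragments remain active. Instead, k must be lowered during exposure. Pretreat for 30 minutes with the chitinase inhibitor acetazolamide at 1 mM, then keep it at 1 mM in every CO8 dilution, which should strengthen the burst. Run a parallel series without inhibitor, matching solvent and pH, and use flg22 to check for unrelated drug effects.

Subtract each series' blank and fit response = bottom + (top − bottom)/(1 + (EC50/dose)^h), allowing separate maxima. Compare accessions using the inhibited EC50 values, which remain apparent because protection is partial. Report the untreated values too, since the shift's size is not established.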